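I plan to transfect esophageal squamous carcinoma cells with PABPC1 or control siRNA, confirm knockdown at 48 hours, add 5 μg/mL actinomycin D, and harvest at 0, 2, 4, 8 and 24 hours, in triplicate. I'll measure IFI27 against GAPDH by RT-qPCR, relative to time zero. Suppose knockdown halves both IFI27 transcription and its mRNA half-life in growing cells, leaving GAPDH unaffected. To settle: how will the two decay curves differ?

At steady state, mRNA abundance is proportional to transcription rate multiplied by half-life, so knockdown cells should start with about a quarter as much IFI27 mRNA. Normalizing each arm to its own time zero removes that difference. Actinomycin D at 5 μg/mL then stops essentially all new synthesis, so the transcription effect drops out and the slopes reflect decay.

Could the drug itself change IFI27 stability? Both arms receive the same dose for the same time, so a shared effect could shift the absolute half-lives but would preserve their order. To erase the difference, it would have to disable the particular decay process that PABPC1 restrains, and nothing here suggests that. PABPC1 acts on existing poly(A) tails in the cytoplasm and needs no new transcription to do so. Drug toxicity is greatest at 24 hours, so the 0 to 8 hour points deserve the most weight.

GAPDH decays slowly and equally in both arms. This flattens both normalized curves somewhat, but leaves the ratio between them unchanged at each time point.

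Both curves will start at 100%, and the PABPC1 knockdown curve will fall faster, with about twice the slope on a semilog plot and about half the half-life, provided GAPDH is much longer lived than IFI27. When the control reaches 50%, the knockdown should be near 25%. The halved transcription adds nothing to that separation.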